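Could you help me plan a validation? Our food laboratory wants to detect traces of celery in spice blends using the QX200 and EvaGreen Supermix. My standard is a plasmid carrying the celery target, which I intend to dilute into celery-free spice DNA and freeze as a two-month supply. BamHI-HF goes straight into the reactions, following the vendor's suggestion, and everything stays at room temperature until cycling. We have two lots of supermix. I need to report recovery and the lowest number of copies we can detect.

Begin by finding out whether your standard gets linearized. BamHI-HF can leave plasmid mostly supercoiled in that supermix at room temperature, despite the vendor's suggestion. Such plasmid may amplify weakly and scatter droplets between the clusters, distorting both figures you need.

1. Make sure that BamHI has a single site in the plasmid and none in your amplicon.
2. Put about 140 ng of plasmid and 5.5 U of enzyme into 22 µL of reaction at 1× supermix, in duplicate. Leave one tube out for 15 minutes and keep its partner at 37 °C for the same time.
3. Load an agarose gel with both, plus untreated plasmid and plasmid cut in the enzyme's own buffer. Look for the faster supercoiled band to give way to full-length linear DNA.
4. Write the treatment that matches the cut control into your procedure, before droplets are made. Expect this to be 37 °C. If cutting remains poor, predigest and dilute, or try another enzyme. ScaI-HF can work at room temperature if your map permits, though some circles may survive.
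5. Run blanks with and without the warm step to confirm that it creates no additional positives.
6. Drop the two-month supply. Dilute plasmid frozen in ordinary tubes can lose most of its recoverable copies over that period, however well you digest it. Use dilutions within four days, or measure the stock by fluorometry and make new ones.
7. For each lot, run about 60 blanks containing celery-free spice DNA, since background may differ severalfold. Sort the n results in ascending order and take the value at rank 0.95n + 0.5 as the limit of blank. Add 1.65 times the pooled standard deviation of low-level replicates to estimate the detection limit.
8. Calculate recovery as measured copies divided by added copies.

These cautions come from a single laboratory's experience with one formulation, so let your gel and blanks settle the final procedure.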